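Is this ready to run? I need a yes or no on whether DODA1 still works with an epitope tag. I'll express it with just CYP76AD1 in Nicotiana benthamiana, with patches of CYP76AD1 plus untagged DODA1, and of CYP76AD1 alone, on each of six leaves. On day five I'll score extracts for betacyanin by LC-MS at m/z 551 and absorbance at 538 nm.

People usually fret about variation between leaves, but each of yours carries its own controls. I paused longer over the readout, because several molecules give those values, and a measurement that lumps things together invites the wrong name. Much the same happens when a single folded DNA strand runs beside multistranded forms on a gel and is taken for one.

Without an added glucosyltransferase, your main betacyanin may well be gomphrenin I rather than betanin, probably because the host attaches glucose at position 6 instead of 5. Naming it would take retention times against both standards.

But the overlap matters only if the alternatives imply different answers. Both pigments are built from betalamic acid, which DODA1 supplies, so either one shows that your tagged enzyme works. Run it as written, and score a betacyanin signal clearly above the CYP76AD1-only patches as a yes.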